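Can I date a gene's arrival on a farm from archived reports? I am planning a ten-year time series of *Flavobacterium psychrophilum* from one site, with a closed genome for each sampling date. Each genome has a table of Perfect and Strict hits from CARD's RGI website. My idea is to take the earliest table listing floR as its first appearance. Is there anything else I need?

You need to know that those tables could have listed it. The RGI website of 2023 and 2024 puts a complete floR variant from this species in the Loose category, despite about 99% protein identity, because it scores roughly 1% under the bitscore cutoff of 750. Unless nudged to Strict, it never reaches a table like yours.

Run a public carrier of that 413-residue variant with the settings and release behind your archive. Repeat with `rgi main --include_loose`, and with ResFinder, retaining imperfect matches.

If only the repeats detect floR, your timeline could start late or miss the gene altogether. Try rescreening with Loose hits shown, perhaps starting at 80% identity or more and 80–120% of reference length. The other Loose hits in this species lie below 70% identity. Make sure each candidate aligns across most of the reference, see how close it comes to the cutoff, and look for it in ResFinder too.

Use the archive for this variant if its settings recover the carrier. Otherwise, rescreen the series before assigning a date.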